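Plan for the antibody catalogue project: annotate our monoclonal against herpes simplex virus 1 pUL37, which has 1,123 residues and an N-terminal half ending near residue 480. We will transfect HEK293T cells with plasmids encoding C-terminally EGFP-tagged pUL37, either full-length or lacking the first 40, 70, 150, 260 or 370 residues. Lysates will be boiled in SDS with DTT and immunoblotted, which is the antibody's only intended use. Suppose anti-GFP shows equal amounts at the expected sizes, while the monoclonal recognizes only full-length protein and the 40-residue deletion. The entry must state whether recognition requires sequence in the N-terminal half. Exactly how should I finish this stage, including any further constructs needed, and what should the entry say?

The claim to be supported is narrow: that recognition on an immunoblot requires sequence within roughly the first 480 residues. Removing 40 residues preserves binding, whereas removing 70 abolishes it, and the three longer deletions agree. That boundary lies well inside the N-terminal half, so uncertainty about exactly where the half ends is immaterial.

The obvious objection to a negative lane is missing protein, whether through poor expression, degradation or failed transfer. Equal anti-GFP signals at the expected sizes answer that. Because the tag is C-terminal, those bands also show that translation continued through the remaining pUL37 sequence. EGFP itself cannot explain monoclonal binding, since every construct carries it and four are negative. A HEK293T cross-reactant is similarly excluded, because it would not come and go with the deletion.

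A more serious objection in a native assay would be that truncation misfolds a distant epitope. Here the protein is boiled in SDS and reduced, so long-range folding is an implausible explanation, and nobody is claiming performance in immunoprecipitation or staining. The new start of the 70-residue deletion might cut through an epitope, which means the complete epitope need not lie between residues 41 and 70. That limits the wording but leaves the requirement intact. An isolated N-terminal fragment would test sufficiency, and finer deletions would refine the boundaries, but the entry asks for neither.

Finish with the planned blots and make no further constructs. Given those results, I would confidently write: “Recognition of HSV-1 pUL37 on reducing, denaturing immunoblots requires sequence in the N-terminal half. Binding to C-terminally EGFP-tagged pUL37 is retained after deletion of residues 1–40 and lost after deletion of residues 1–70 or more, indicating a requirement for sequence within residues 41–70.”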